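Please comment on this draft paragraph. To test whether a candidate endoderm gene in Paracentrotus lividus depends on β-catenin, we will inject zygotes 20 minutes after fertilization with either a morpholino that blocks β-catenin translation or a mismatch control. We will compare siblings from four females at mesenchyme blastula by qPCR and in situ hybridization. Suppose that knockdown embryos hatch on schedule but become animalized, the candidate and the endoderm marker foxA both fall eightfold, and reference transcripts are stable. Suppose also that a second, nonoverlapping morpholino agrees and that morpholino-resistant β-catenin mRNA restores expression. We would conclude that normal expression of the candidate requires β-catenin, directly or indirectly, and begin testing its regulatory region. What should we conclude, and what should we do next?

An initial concern is that sea urchin eggs contain maternal β-catenin protein, which a translation-blocking morpholino cannot remove. That would make a negative result hard to interpret. Here, however, the embryos become animalized and foxA falls eightfold, as expected from the known role of β-catenin in vegetal specification. The knockdown is evidently early and strong enough to matter, whatever maternal protein remains.

Toxicity or delay could also lower an endoderm transcript at a fixed sampling time. Hatching on schedule and stable reference transcripts argue against both, and animalization indicates a change in fate. An off-target effect is harder still to sustain, because the mismatch comparison, agreement of a nonoverlapping morpholino and rescue by resistant mRNA all point to β-catenin. Excess β-catenin can itself expand vegetal fates, so rescue alone would be imperfect evidence, but two unrelated morpholinos are unlikely to share the same accidental effect. Sibling comparisons from four females also make a peculiar batch an unlikely explanation.

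The strongest remaining alternative is that the candidate falls because endoderm is never specified, without β-catenin acting at the gene itself. This is entirely plausible, and it would undermine a claim of direct regulation. The draft, though, says directly or indirectly, which includes loss of the expressing cell type. Further knockdown controls would not resolve that distinction, whereas regulatory analysis begins to address it. That work is also worthwhile under either outcome, since it can reveal input from TCF, the DNA-binding partner of β-catenin, or from an intermediate endoderm factor.

On the supposed results, it can be concluded with high confidence that normal expression of the candidate at mesenchyme blastula requires β-catenin, directly or indirectly. The paragraph can stand, and the next step is the one proposed, testing the regulatory region for fragments that reproduce the candidate's expression pattern.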